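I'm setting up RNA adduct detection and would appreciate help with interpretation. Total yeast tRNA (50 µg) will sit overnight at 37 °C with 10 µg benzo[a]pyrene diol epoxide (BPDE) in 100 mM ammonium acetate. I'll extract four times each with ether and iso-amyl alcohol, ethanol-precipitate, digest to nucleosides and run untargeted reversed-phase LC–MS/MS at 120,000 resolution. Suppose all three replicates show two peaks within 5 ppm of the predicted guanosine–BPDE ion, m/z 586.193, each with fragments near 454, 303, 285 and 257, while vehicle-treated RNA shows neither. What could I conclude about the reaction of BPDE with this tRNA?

Consider what a BPDE molecule meets when it enters your tube. It is hydrophobic and associates with the RNA bases, where its epoxide opens and is captured either by water, giving tetrols, or by a nucleophile such as guanine's exocyclic amino group. Could some survive and react with free guanosine during digestion, falsely suggesting reaction with the polymer? Its lifetime in water is roughly minutes to an hour or so, and it faces an overnight incubation, eight extractions and a precipitation. Meaningful carryover of active epoxide is very unlikely. Stable amino-group adducts, meanwhile, stay attached through those steps, although labile ones such as N7 adducts may be lost.

I also considered whether something else in the digest could imitate the product, since tRNA contains many modified nucleosides. Those would appear in the vehicle samples too, and leftover tetrols could give hydrocarbon fragments but would not explain the precursor. The transition from 586 to 454 is loss of ribose, leaving BPDE on a base with guanine's mass, while 303, 285 and 257 fit the hydrocarbon portion losing water and then carbon monoxide. A loose guanosine–tetrol cluster would be 18 mass units heavier and would require two very different compounds to co-elute. An impostor satisfying all these observations is improbable.

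You could conclude that BPDE reacted covalently with guanosine residues in this tRNA, giving at least two chromatographically separable isomeric adducts. They are most likely N2 diastereomers, arising from the two BPDE enantiomers if your reagent is racemic, or from cis and trans epoxide opening. Assigning the linkage and stereochemistry would take authentic standards. The two peaks do not represent two sequence positions, since digestion erases that information, and they do not establish the fraction of guanosines modified or exclude adducts on other bases.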